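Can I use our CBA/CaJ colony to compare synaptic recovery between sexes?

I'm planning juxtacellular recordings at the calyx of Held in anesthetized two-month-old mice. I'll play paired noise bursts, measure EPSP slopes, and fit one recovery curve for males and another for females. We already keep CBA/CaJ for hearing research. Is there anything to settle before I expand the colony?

Run a small pilot. A strain can hear well yet fire fast spontaneously and depress too little for recovery fits, and yours may or may not do so.

In a few mice, plot end-of-burst EPSP slope, divided by pre-sound baseline, against spontaneous rate. Keep CBA/CaJ if cells below 20 Hz are common and retain about 60%. If nearly all are fast and barely depress, try young C57BL/6J. If quiet cells barely depress too, check hearing and evoked rates. Pooling can dilute differences, so compare the sexes separately below and above 20 Hz.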